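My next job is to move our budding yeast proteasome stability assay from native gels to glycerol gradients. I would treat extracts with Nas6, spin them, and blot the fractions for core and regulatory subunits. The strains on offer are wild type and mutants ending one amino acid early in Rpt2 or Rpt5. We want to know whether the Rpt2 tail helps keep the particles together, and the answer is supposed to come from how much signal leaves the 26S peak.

Before booking the centrifuge, I need an Rpt2 strain missing all three residues of its terminal HbYX motif. With only the last one gone, Rpt2 proteasomes can withstand Nas6 as well as wild type does, whereas the complete deletion lets Nas6 dissociate them. Changing the separation method does not fix the logic, because an unmoved peak from a partial deletion cannot show that the whole motif is dispensable.

The complete deletion leaves enough 26S in this yeast. I should look for a smaller response than Rpt5 gives, so I will measure the share of core signal in the 26S fractions against each strain's untreated sample.

Since the shorter deletion already exists, I can run both Rpt2 alleles, wild type and the Rpt5 mutant at 0, 1 and 10 μM Nas6. If both alleles respond, either will serve at the effective dose. If neither does while Rpt5 responds, I must measure affinity or gating before dismissing the motif. If only the complete deletion responds, I will build the gradient assay around it.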